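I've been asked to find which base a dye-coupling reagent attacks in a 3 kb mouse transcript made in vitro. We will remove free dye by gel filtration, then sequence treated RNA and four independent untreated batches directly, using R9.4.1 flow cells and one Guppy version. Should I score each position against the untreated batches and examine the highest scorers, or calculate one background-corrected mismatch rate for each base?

Most people would worry about loose dye reaching the pores, but the gel filtration deals with that.

The real difference between my options is that one adds up many small effects under the name of whatever was misread. If a signal comes from several adjacent units, the misread one needn't be the altered one. A class that is barely distinguishable at the best of times probably picks up errors from all its neighbours, and summing could make it look like the source.

For this pore and caller, that class is U. Biotin on cytidine produces a pooled increase mainly at uridine, although the neighbour explanation is untested. A dye might do the same, in which case my four rates would send the chemists after a uridine reaction that doesn't exist. The background correction sounds protective, but it removes only the errors U had already, and leaves all the new ones there.

I'll take the positional route. For each site I'll divide mismatches by matches plus mismatches, and subtract the mean for that site in the untreated batches. Their scatter will set my noise floor and coverage requirement. Then I'll compare base composition in the top 150 sites, the bottom 150 and the entire transcript, repeating with other cutoffs. Support for this method is thin and doesn't cover my dye, so I'll also transcribe a standard with one-third biotinylated CTP, which should put C at the top.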